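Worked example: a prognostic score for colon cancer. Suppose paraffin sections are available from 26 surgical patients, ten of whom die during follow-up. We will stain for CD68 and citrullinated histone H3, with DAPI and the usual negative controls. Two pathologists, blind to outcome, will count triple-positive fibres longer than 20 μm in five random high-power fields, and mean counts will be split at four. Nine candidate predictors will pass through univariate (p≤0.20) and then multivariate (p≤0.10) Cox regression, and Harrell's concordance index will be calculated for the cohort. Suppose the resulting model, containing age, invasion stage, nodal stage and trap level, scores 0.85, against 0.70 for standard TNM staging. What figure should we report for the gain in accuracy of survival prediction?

I'll follow the signal from tissue to score. Sectioning cuts some fibres below 20 μm, and five fields leave most of a patchy tumour unseen. Splitting counts at four discards more information. With blinded readers, these losses mostly add noise and should not systematically flatter the marker, provided that the cutoff was chosen without looking at survival.

Next the counts meet the outcomes, where the information comes mainly from just ten deaths. Those deaths are used to screen nine candidates, choose four, fit their coefficients and finally grade the result. Chance features of these patients get built into the model and then counted as successful predictions. With about one death per candidate, that optimism could plausibly be 0.1 or more, as a rough estimate, which is comparable to the whole apparent gain. TNM is a fixed system and gets little of this advantage, so the bias does not cancel on subtraction.

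Finally, the difference includes age and refitted stage weights. Even a real improvement could owe nothing to traps.

I wouldn't report any figure as an established gain in predictive accuracy. The 0.15 is an apparent, in-sample difference, and the true gain is probably much smaller and possibly zero. I'd report 0.85 and 0.70 as exploratory, then bootstrap the entire procedure, including variable selection and any cutoff search, to obtain an optimism-corrected difference, expecting wide uncertainty. I'd also compare age and stage with and without traps. A dependable figure requires testing the frozen model in a larger, independent cohort.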